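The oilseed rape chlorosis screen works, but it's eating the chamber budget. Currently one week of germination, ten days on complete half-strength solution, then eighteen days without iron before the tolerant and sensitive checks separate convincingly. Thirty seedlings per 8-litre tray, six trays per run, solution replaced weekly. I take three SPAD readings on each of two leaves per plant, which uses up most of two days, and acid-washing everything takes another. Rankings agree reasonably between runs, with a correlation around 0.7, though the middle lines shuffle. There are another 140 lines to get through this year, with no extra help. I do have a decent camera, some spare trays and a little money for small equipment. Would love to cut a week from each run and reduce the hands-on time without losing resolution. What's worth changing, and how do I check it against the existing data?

I would shorten the ten days on complete solution first. It loads the plants with iron that you then spend eighteen days exhausting. Try five days of germination, four days of establishment with only 5 to 10 µM iron, and a thorough root rinse. That saves eight days even if symptoms come no sooner, and they probably will. Seed reserves will matter more, so record seed weight.

Smaller plants may also fit 40 to a tray, but compare your checks at 30 and 40 in the validation run before switching. Crowding weakens chlorosis in Arabidopsis, probably by leaving each plant less of the manganese and zinc that deepen the yellowing. Whether rape does the same is uncertain.

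If the checks still separate slowly, try 1 to 2 µM iron with 5 mM bicarbonate. Keep that as the fallback, because it also selects for bicarbonate tolerance and may change the rankings.

For scoring, spend the money on a camera stand and two diffuse LED lamps. Photograph whole trays in RAW with fixed exposure, fixed white balance and a grey card, then extract young-leaf colour in ImageJ or PlantCV. Fixed planting positions make this much easier to automate. If leaves overlap, photograph detached ones on a labelled grid. Meanwhile, recalculate your old results using two SPAD readings on the younger leaf only. If the rankings hold, two thirds of the readings can go immediately.

Dedicate trays and lids to iron-free use, and replace routine acid-washing with detergent, disinfection and a purified-water rinse. The spare trays can soak unattended, and raising the next batch elsewhere under a cheap lamp frees more chamber time.

Validate with one run of 12 to 15 previously scored lines spanning the range, including both checks, with each line spread across trays. Photograph every two days from day eight and take SPAD readings once. I would adopt the changes if image colour correlates with SPAD at about 0.9, the checks separate as well relative to the error, and rankings agree with an old run at around 0.7, your present repeatability. Middle lines will still shuffle, so screen the 140 with checks in every tray and repeat only those near your selection cutoff.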